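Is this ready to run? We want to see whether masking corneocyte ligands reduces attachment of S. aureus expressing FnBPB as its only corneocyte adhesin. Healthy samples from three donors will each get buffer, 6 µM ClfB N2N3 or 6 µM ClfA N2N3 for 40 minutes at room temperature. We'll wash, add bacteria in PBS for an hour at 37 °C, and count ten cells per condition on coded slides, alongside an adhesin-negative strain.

Most people would ask about bias in manual counting, but coding the slides takes care of that.

What I looked at is whether the protein left on the host cells could itself become a landing site. That risk arises when a blocker self-associates and the incoming bacteria display the same molecule. With FnBPB's own domain, adherence can stay at the untreated level and aggregates form, possibly because the domain links to FnBPB on the bacteria.

Your coating, however, is ClfB, which your strain doesn't carry, so there is no such matching pair. ClfB shares the ligand loricrin with FnBPB, and at 6 µM on healthy corneocytes its domain reduces FnBPB-mediated adherence. ClfA neither blocks nor causes clumping under those conditions, so it is a suitable control.

Go ahead as planned. Express each donor's treated mean as a percentage of that donor's buffer mean, and take a fall with ClfB but not ClfA as support for shared ligands.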